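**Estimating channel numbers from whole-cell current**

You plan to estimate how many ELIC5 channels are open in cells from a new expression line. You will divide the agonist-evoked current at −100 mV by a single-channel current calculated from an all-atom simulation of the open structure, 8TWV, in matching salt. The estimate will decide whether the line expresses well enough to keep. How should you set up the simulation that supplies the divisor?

**Problem:** A backbone restrained to 8TWV passes about a quarter of the true inward current, despite accurate outward current. Your channel count would be roughly fourfold too high.

**Remedy:** Ease off the backbone restraints and simulate four agonist-bound copies for about 1 µs each at zero voltage. After the RMSD flattens, save two or more conformations that remain open. Restrain to those at 5 kcal/mol/Å², then apply voltage.

**Expected result:** Outward current overshoots, but the outward-to-inward ratio falls by over half and inward current approaches recorded values. Divide by this inward current.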